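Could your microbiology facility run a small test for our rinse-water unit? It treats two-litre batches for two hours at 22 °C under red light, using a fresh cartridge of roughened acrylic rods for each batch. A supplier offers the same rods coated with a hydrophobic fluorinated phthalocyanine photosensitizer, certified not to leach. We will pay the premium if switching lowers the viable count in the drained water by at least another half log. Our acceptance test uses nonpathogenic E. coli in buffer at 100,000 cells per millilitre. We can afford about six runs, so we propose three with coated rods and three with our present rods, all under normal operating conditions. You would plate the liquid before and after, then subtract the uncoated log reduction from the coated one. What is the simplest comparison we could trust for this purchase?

What do I need to measure for this purchase? I need the extra fall in viable count in the drained water when coated rods replace your present ones under normal operation. Your subtraction estimates exactly that, but I should check whether it could mislead.

Could the hydrophobic coating trap cells rather than kill them? It could, and a dark control would help separate trapping from light-driven killing. However, you are paying for fewer viable cells in the water, and either mechanism delivers that. Because each batch gets a fresh cartridge, trapped cells cannot accumulate and shed into later batches. A dark run would not change your decision.

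Could the red light, the buffer or the roughened acrylic lower the count by themselves? They might, but your present rods run under the same conditions, so those losses are already in the baseline.

Could dye carry over and keep killing cells on the plates? That would exaggerate the benefit, but the coating is certified not to leach, and samples leave the rods behind.

Might E. coli resist this treatment? Its outer membrane offers some protection, and singlet oxygen travels only a very short distance in water, so the benefit could be small. That would be a valid result, since this is your acceptance organism.

Do I have enough counting range? Plating 0.1 mL of undiluted liquid at 100,000 cells per millilitre delivers 100,000 × 0.1 = 10,000 cells, so even a hundredfold reduction leaves 10,000 ÷ 100 = 100 colonies. Ordinary dilution plating should serve.

Are three runs each enough? If the run-to-run standard deviation were 0.15 log, the standard error of the difference would be 0.15 × √(2/3), or about 0.12 log. That would resolve a clear success or failure, though not a result close to half a log. Diverting runs to other controls would only weaken it.

So what would I run? I would run your three coated and three uncoated batches as proposed, and buy if the mean extra reduction reaches half a log. I am confident this is the right comparison, although I cannot predict whether the coating will pass.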